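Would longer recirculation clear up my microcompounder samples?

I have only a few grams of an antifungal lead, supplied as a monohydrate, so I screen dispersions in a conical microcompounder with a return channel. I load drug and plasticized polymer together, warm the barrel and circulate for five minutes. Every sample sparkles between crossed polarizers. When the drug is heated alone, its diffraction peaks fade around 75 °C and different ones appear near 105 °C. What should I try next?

Best answer: Change when the drug goes in. Those fading peaks suggest a disordered, easily dissolved state, which can be gone before your polymer softens. Circulating longer won't restore it.

Melt the polymer and plasticizer alone, then cool until the melt reads about 75 °C, using enough plasticizer to keep torque acceptable. Now add the undried monohydrate straight onto the turning screws, with intensive mixing from the first moment. Conical screws may mix too gently, and your compound is untested, so run the anhydrous form the same way and compare crystal counts.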